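Golgi-Cox staining is not the only long procedure discussed here, and we begin with a simpler job: presenting a viral protein to antibodies in its native shape. Respiratory syncytial virus particles serve this purpose, yet a few days' refrigeration lets most of their F protein refold permanently. Total F remains detectable, concealing the change.

In Golgi-Cox staining, brain slabs soak in metal salts for weeks to reveal neurons. Previously frozen, unfixed human tissue digests itself at the customary warm temperatures, leaving far fewer cells visible. Both specimens deteriorate unless something restrains them.

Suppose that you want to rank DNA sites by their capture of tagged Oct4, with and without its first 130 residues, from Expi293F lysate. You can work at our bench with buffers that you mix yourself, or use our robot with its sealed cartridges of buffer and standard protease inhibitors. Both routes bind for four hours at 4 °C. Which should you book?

Either route leaves your analyte for hours in a chemically active mixture, where the starting form can steadily drain away. Your truncation is at risk as native F is, with lysate enzymes doing the damage as in the brain. Weaker sites could fall below detection and seem to require the deleted region. Cooling, which helps the stain, is already in use.

Book the bench, because you can supplement the buffers. This truncation appears to be selectively degraded even in the cold, probably by proteasomes that escape standard inhibitors. Add fresh MG-132 to 20 µg/mL, a 1:500 dilution of 10 mg/mL stock in DMSO, to every lysate and binding buffer along with the cocktail. As the evidence is limited, confirm that whole-reaction tag signal is undiminished after binding.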